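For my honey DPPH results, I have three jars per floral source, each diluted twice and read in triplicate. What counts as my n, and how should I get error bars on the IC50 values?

Your n is 3 per floral source, because the jar is the independent unit. The two dilutions and triplicate wells are technical replicates, which improve each jar's estimate without adding to n. This assumes the jars came from different producers or harvests. If they share a batch, your conclusions apply only to that batch.

I'm taking "diluted twice" to mean two separate dilution series per jar. Subtract a honey-only blank at each concentration, average the triplicates and fit percentage inhibition against log concentration for each series, usually with a four-parameter logistic curve. If the plateaus are poorly defined, interpolate between the points either side of 50%. Average the two log IC50 values to get one value per jar.

Then take the mean and SD of the three jar values on the log scale. Back-transform the mean to get the geometric mean IC50, and the mean plus and minus the SD to get slightly asymmetric error bars. For a 95% confidence interval, use 2.48 times the SD instead, which is the t value of 4.30 divided by the square root of 3. Avoid the errors reported by the curve fit, as they leave out variation between jars.

Plot all three jars as points, and state in the legend what the bars show and that n = 3 jars, each assayed in two series with triplicate wells. Compare sources by one-way ANOVA on the jar log values, followed by Tukey's test. Only fairly large differences will show up, so put any extra effort into more jars.

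If you meant just two concentrations per jar, that is too few for a reliable IC50. Report inhibition at a shared concentration, or rerun with six to eight concentrations, starting with roughly 2 to 150 mg/mL in the well. Pale honeys may never reach 50%, in which case report the IC50 as greater than the highest concentration tested.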